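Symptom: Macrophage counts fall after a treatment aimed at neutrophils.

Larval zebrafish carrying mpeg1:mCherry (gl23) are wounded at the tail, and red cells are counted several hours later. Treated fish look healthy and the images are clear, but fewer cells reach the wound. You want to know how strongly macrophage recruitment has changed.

The missing cells may be neutrophils, some of which gl23 labels. Repeat with mpx:GFP (i114) crossed in, and examine single slices. Score cells filled evenly with both colors as neutrophils, together with green-only cells. Count the remaining red cells, including any with green inclusions, as macrophages. At six hours, roughly a seventh of labeled cells may carry both colors, though far fewer do with color-swapped reporters. Evidence for these proportions is limited, so measure the overlap in every group.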